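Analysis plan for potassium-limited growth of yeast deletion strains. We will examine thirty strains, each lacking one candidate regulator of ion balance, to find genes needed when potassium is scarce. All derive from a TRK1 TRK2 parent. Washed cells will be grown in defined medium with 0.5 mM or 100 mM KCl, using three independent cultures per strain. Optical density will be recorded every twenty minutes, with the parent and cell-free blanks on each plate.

The natural first choice is to compare each strain with its parent at the planned low concentration, and that is appropriate here.

Such a concentration becomes uninformative when trk1Δ trk2Δ cells depend on a weak uptake route such as hERG, because even the positive control stalls. Those assays need potassium slightly below the empty-vector growth threshold, approximately 5–10 mM for hERG. That range has not held everywhere and should be confirmed by titration. Our parent retains both native transporters and grows on very little potassium, so we will keep 0.5 mM.

For each culture, we will estimate growth rate as the slope of ln(blank-corrected OD) against time during exponential growth. We will divide the rate at 0.5 mM by that at 100 mM and compare this ratio with the parent's, reporting uncertainty across independent cultures. A reproducibly lower ratio will mark a candidate gene. Strains that also grow poorly at 100 mM will be flagged for general growth defects. Normal parental growth at both concentrations will serve as the check on each plate.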